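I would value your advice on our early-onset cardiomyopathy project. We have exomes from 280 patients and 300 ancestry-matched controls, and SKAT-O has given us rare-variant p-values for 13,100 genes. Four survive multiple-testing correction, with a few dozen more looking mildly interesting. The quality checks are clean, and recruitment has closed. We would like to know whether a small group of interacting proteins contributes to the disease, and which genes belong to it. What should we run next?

Run HotNet2 with heat on the genes that have a false discovery rate below 0.5, or on your top 20 if fewer than 20 meet that threshold.

This choice matters most because diffusion moves too little heat to bring in genes that start cold. In practice, the program selects connected genes from those you nominate. At your sample size, many causal genes will rank well without reaching significance, so they need a place on the list.

1. Order all 13,100 p-values from smallest to largest.
2. At each rank j, calculate 13,100 × p(j)/j. A gene's q-value is the smallest such value at its own rank or any later one.
3. Retain genes that are in your interaction network and have q < 0.5.
4. If that leaves fewer than 20, which is likely, use the 20 network genes with the lowest p-values.
5. Set their heat to −log p and all other heat to zero.
6. Run HotNet2 and report the subnetworks at all four edge thresholds (δ), marking the genes that persist. There is no accepted way to pick one threshold.

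Using only your four hits would forfeit the gain over single-gene testing, and the software may refuse so short a list. Expanding to 50 or 100 admits null genes that connect by chance, and more than half of the output can then be wrong. Cutting at a bend in the local false discovery rate curve is too unstable to rely on.

Afterward, examine each member's own evidence, since a significant subnetwork can contain bystanders. List strong unconnected hits separately, as HotNet2 will miss them.

Twenty is a practical floor supported by simulation, with no proof that it is optimal. Expect little benefit if the causal genes are scattered across the network. To see what chance produces in your data, shuffle patient and control labels and repeat everything, including the selection of genes.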